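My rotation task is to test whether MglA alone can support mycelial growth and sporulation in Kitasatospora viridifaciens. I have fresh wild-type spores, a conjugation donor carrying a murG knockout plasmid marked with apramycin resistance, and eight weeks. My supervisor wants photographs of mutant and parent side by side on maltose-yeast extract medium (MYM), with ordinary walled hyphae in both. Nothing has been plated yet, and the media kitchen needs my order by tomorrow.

I should order two media, because making this strain and photographing it have different requirements. MYM throughout is tempting, as sucrose induces the wall-deficient cells I do not want. However, selection there may give me no deletions, and I would wrongly conclude that MglA cannot cope.

For making the strain, I want LPMA, the L-phase agar containing 20% sucrose. If conjugation is poor on it, I can mate on standard agar and transfer the cells for selection with apramycin and nalidixic acid. They must remain on LPMA while I purify colonies and screen for loss of the backbone, as that is when murG goes. Resistance alone proves little in cells with several chromosomes, so PCR must show that no intact copy survives.

Only then comes MYM, and without delay, since lingering on sucrose could favour variants that multiply without walls. Seven days there should give me my photographs.

Why LPMA helps is unsettled, and suppressor mutations remain possible. I will therefore compare several independent isolates, and select some cells on MYM to see the medium effect myself.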